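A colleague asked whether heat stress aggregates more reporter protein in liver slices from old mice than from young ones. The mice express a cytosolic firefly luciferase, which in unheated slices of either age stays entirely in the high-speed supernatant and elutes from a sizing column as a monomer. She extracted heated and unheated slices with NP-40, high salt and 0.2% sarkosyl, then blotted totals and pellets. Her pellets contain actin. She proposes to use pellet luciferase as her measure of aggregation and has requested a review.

Her preparation suits the question. Gently washed pellets become misleading when the target normally rides on something large, such as actin filaments. Functional protein then sediments with the aggregates, and changes in that larger pool can hide or reverse the effect of interest. This luciferase is a free, soluble monomer before heating at both ages, so it has no such pool. Actin is present in the pellets, but it does not bring the native reporter down with it.

She should finish the analysis in the ordinary way.

1. Confirm that each extraction began with the same amount of protein and received identical buffer volumes, washes and spins. Leftover supernatant would add soluble reporter to a pellet, so it must be removed consistently.
2. Dissolve the pellets completely, for example in 8 M urea with 1% SDS, and load equal proportions of the starting material. Loading equal pellet protein could distort the comparison, since heat brings down many other proteins.
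3. Put young and old samples on each gel, with every heated sample beside its unheated partner. Include a dilution series to establish that the bands lie within the linear range.
4. Quantify the bands with the ages concealed. Correct for the proportions loaded, and divide pellet luciferase by total luciferase to allow for differences in expression.
5. Subtract each animal's unheated value from its heated value. Average replicate slices within each mouse, then compare ages with the mouse as the unit of analysis, giving the difference and its confidence interval.

A larger value in old mice can be reported as more heat-induced, detergent-insoluble aggregation of the reporter, and a smaller value as less. There is no reason to keep washing until the actin disappears. Doing so would take more tissue and could dissolve some of the aggregates she wants to measure.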